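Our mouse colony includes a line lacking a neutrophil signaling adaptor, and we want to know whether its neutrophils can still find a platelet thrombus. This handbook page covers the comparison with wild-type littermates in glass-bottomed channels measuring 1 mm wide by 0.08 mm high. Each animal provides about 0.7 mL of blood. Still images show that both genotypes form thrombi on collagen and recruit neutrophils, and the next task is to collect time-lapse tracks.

Most people would first build thrombi and then film in buffer, which saves blood and holds the targets still. With human blood, however, washing or halting flow leaves normal neutrophils sluggish and without their upstream bias. The guiding signal probably depends on continued platelet arrival. If mice behave similarly, both genotypes would look defective, so keep blood running throughout the movie.

1. Coat with fibrillar collagen at 0.2 mg/mL, because it supports large thrombi and upstream crawling.
2. Collect into hirudin and use the blood within three hours. Stain it with 1 µM DiOC6 and 2 µg/mL Hoechst, so cells are visible without washing. Confirm neutrophil identity, because mouse blood is rich in lymphocytes.
3. Calculate flow as Q = γwh²/6 from shear rate, width and height. At 100 s⁻¹, these channels need 6.4 µL/min. Higher shear makes guidance less reliable and eventually favors downstream rolling.
4. Load at least 192 µL plus dead volume, because the supply must last thirty minutes.
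5. Grow thrombi for ten minutes and record for twenty more under unchanged blood flow. This step matters most, since finished thrombi alone are not expected to guide the cells.
6. Segment thrombi repeatedly, because their edges advance. Use tracks and speed distributions to exclude rolling cells, which follow the current.
7. Measure speed, step angles to the flow, and distances from cell centers to the closest thrombus edge, because speed alone cannot show guidance.
8. For each mouse, scatter an equal number of random tracks, matched for length and speed, across the same field. Their distances show what chance would give.

These settings come from human blood, and the washout evidence is sparse even there. Establish upstream bias and thrombus proximity in wild-type blood before interpreting the mutant, and measure the effect of washing in a separate channel. If wild-type cells lack direction, inspect flow, shear and thrombus growth first.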